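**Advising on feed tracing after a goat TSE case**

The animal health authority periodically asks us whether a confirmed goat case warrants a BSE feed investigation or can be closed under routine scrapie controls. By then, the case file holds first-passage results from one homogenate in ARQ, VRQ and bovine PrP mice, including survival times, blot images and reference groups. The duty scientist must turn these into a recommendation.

1. **Review every positive brain against its line's references.** Count 19K, 21K and mixed patterns. Closing on 21K alone could cancel necessary tracing, because true BSE sometimes produces it, even when another line with matching PrP never does.
2. **Compute efficiency per line, since host preference helps identify the agent.** Leave out negatives lost before day 100. Multiply the proportion positive by 1.00, 0.83, 0.67, 0.50, 0.33 or 0.17 for mean survival among positives of under 200, 200–299, 300–399, 400–499, 500–599 or at least 600 days, respectively.
3. **Check bovine PrP glycoforms, because scrapie also produces 19K.** Predominant diglycosylation supports BSE.
4. **Recommend tracing when VRQ efficiency is below both others and the blots fit BSE.** Together these indicate a BSE-like isolate.
5. **Recommend closure only when both assessments support scrapie.** Conflict or poor transmission everywhere leaves BSE unexcluded.
6. **State the limits, because the authority will act on them.** Evidence is scant, low titre distorts profiles and co-infections are untested. Attach our reference profiles for comparison.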